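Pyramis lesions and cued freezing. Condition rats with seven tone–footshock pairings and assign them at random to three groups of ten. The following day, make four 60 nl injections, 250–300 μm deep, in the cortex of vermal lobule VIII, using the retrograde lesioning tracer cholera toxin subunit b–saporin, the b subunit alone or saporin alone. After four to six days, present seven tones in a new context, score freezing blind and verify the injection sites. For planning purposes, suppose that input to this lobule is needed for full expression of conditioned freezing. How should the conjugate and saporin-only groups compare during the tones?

The comparison depends on what each injected component can enter and kill. The b subunit binds GM1 ganglioside and carries saporin into terminals and back to their cell bodies, where it inactivates ribosomes. Free saporin lacks a binding chain and enters cells poorly, so a matched, ordinary dose should do little. The b subunit alone lacks cholera toxin's enzymatic activity, while anaesthesia, vehicle, pipette tracks and the 240 nl volume are common to all groups.

One concern is that the conjugate could reach the periaqueductal grey and kill neurones that drive freezing. That would require a substantial direct projection to the injected cortex. However, this region influences cerebellar cortex mainly through relays such as the inferior olive, and the conjugate does not appreciably cross synapses. Small, superficial injections several millimetres away are also unlikely to deliver a damaging dose by diffusion. The retrograde lesion should fall chiefly on olivary and mossy-fibre neurones supplying lobule VIII.

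The conjugate can also enter local GM1-bearing cells, and killing afferent neurones removes their collaterals elsewhere. This limits how exclusively an effect can be assigned to the lobule's input. To reverse the expected result, though, damage would have to cause enough immobility to be mistaken for freezing, which is unlikely with such restricted injections.

Timing could weaken the effect if the lesion were immature. Four to six days should nevertheless allow transport over these short brainstem pathways and substantial loss of function, even if degeneration is incomplete. Conditioning precedes surgery, so initial learning should be equivalent.

Under the stated supposition, the conjugate group should freeze less during the tones than the saporin-only group, with freezing reduced rather than abolished. Saporin-only rats should retain robust conditioned freezing, similar to those given the b subunit alone.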